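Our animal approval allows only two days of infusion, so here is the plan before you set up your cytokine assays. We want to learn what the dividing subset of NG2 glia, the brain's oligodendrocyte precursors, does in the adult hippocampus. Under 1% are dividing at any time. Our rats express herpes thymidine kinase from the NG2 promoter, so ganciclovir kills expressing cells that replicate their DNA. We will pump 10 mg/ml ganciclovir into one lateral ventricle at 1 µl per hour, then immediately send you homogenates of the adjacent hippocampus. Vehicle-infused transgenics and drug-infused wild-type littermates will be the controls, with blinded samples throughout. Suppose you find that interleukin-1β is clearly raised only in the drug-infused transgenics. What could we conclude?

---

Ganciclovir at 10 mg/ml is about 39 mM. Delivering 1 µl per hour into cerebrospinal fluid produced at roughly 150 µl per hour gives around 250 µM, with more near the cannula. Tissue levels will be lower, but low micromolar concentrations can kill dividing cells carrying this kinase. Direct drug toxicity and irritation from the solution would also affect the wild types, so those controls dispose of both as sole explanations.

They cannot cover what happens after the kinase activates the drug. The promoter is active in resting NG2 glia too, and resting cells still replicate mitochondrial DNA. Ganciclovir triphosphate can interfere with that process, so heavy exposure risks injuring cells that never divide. But will the resting cells even stay at rest? These precursors maintain their density by dividing when a neighbor disappears. With drug continuously present, that repair response becomes lethal and opens further gaps, so the starting fraction sets no ceiling on the loss.

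Whether 48 hours allows enough rounds is beyond what the set-up can tell me. Limited experimental evidence supplies the warning that such an infusion can remove almost the entire hippocampal population in two days, probably through this feedback. Not every laboratory finds the same, so the extent needs measuring here.

We could say with reasonable confidence that activating the drug in transgene-expressing cells raises interleukin-1β, but we could not credit the small dividing subset. Keep the approved infusion and set aside fixed tissue from the infused side in all three groups to count surviving NG2 glia. Require Olig2 alongside NG2, since debris and pericytes also stain. Add a cell death marker, because injury to resting glia or neurons could itself drive the cytokine.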